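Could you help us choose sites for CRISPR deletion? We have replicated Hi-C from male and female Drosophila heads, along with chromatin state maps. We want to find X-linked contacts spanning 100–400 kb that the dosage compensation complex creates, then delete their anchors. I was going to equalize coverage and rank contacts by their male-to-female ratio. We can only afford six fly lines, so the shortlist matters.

Rank your candidates against what an X would do merely from having no pairing partner. A lone fibre appears to be more flexible and is predicted to make relatively more distant contacts even with identical chromatin states. At equal coverage, your ratio could therefore favour widely spaced anchors that owe nothing to the complex.

1. Model two X copies as state-labelled, self-avoiding, semiflexible chains. Tether about 100% of active, 75% of Polycomb and 50% of other beads.
2. Rerun the dynamics with the copies apart and untethered, changing nothing else. Just discarding inter-homolog contacts misses the refolding and steepens the curve, which is the wrong direction.
3. Scale simulated and measured maps alike. Divide each male-to-female ratio by the simulated unpaired-to-paired ratio at that separation.
4. Favour contacts that remain high in every replicate.

This baseline comes from one model, in which flexibility is inferred, so check whether inactive X chromatin also decays more slowly in your males. The model only partly explains the scattered strong contacts on the male X, so the survivors remain candidates until tested.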